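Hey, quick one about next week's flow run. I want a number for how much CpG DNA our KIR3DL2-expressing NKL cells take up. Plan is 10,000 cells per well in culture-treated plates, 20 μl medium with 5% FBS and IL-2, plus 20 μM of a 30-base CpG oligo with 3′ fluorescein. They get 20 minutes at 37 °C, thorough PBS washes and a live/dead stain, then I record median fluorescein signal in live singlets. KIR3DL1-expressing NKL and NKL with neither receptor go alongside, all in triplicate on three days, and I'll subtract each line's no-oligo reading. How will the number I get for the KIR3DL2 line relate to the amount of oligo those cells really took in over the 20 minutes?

A flow cytometer records fluorescein on the cell as well as inside it, and subtracting the no-oligo reading removes only autofluorescence. Passive sticking could be appreciable at 20 μM, especially with a phosphorothioate backbone. However, it should be similar across NKL lines, so the receptor-negative line largely accounts for it.

Specific surface binding does not cancel this way. KIR3DL2 binds CpG DNA at the membrane, and PBS will not reliably remove it. After only 20 minutes, a substantial share probably remains outside, creating a receptor-dependent signal that resembles uptake. KIR3DL1 can also bind CpG DNA, so it is not a clean negative.

Meanwhile, internalised fluorescein dims in acidic endosomes. With a pKa near 6.4, it loses roughly half its brightness in early endosomes and more in later ones. Surface molecules therefore count for more than internal ones.

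The number will represent cell-associated fluorescence, probably overstating the internal signal while undercounting each internalised molecule, with no fixed conversion to amount taken up. Measuring uptake requires a pH-insensitive label such as Alexa Fluor 488 plus surface quenching or stripping, validated on cells incubated on ice. Calibration beads can then convert the protected signal into approximate molecules per cell.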